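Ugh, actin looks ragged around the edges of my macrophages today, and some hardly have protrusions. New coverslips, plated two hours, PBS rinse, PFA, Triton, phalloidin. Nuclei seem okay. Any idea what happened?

My best bet is that the cells hadn't attached and spread well on the new coverslips, leaving their edges easy to tear during the rinse. Glass varies between batches, and two hours can be marginal. Try an old coverslip if you have any. Otherwise, soak the new ones in 1 M HCl for a few hours, rinse thoroughly in water and then ethanol, and let the cells spread overnight. If you need the two-hour time point, coat with 10 µg/ml fibronectin for an hour at 37°C.

The next suspect is the PBS rinse. Cold or calcium- and magnesium-free PBS can make macrophages pull in their edges quickly. Skip it and gently add prewarmed, methanol-free 4% PFA down the side of the well for 10 to 15 minutes, ideally in PHEM or another cytoskeleton buffer. Handle one well at a time, since even brief drying wrecks lamellipodia.

Old fixative or harsh extraction can also leave actin looking moth-eaten while nuclei look normal. Use fresh PFA and keep Triton to 0.1% for three to five minutes. If fine protrusions still disappear, include 0.1% glutaraldehyde in the fix and quench afterward with fresh 0.1% sodium borohydride.

The quickest way to separate these is to look by phase contrast before rinsing, after fixation and after Triton, ideally with old and new glass side by side. Cells that are already round point to the surface or plating time, while cells that start out well spread will show you which step does the damage. If they spread poorly on both even overnight, suspect the culture or a rough harvest.

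Before tossing today's slides, focus right at the glass and scan across. Damage in patches or along one side suggests drying or pipetting, whereas frilly edges rising above the glass may just be normal ruffles.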